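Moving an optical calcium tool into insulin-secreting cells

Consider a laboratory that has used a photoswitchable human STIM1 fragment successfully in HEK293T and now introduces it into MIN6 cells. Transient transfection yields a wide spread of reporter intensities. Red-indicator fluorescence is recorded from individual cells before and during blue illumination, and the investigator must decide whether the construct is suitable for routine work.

Plot each cell's response against its reporter intensity before excluding any faint or unresponsive cells. Use (F − F0)/F0 at about 100 seconds, where F0 is the unstimulated signal. With only endogenous Orai available, stronger expression can weaken responses, so examining bright cells alone may condemn a tool that works throughout a HEK293T culture. Because this rests on one β-cell line, the slope must be measured locally. If it is negative, express human Orai1 from the same transcript and verify that bright cells recover. Responses should then depend little on expression.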